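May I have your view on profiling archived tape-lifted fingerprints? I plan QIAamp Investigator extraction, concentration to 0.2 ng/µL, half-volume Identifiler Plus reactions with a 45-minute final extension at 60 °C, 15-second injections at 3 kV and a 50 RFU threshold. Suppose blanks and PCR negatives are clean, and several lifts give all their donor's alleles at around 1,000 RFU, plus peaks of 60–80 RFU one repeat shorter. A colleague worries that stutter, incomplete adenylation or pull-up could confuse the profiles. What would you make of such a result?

My first reading is that you have recovered the donors' full profiles, with ordinary stutter. Peaks of 60–80 RFU beside parents of 1,000 RFU are 6–8%, and one repeat shorter is exactly where polymerase slippage puts them.

What could upset that? Incomplete adenylation gives a shoulder or peak one base shorter, whereas these are four bases shorter, and your 45-minute final extension should largely suppress it anyway. Pull-up appears in another dye channel at the same size as a strong peak, usually one near saturation, so neither the position nor the height fits. A faint second contributor could hide beneath stutter, but should also show alleles elsewhere, and you describe none. The long injection and 50 RFU threshold explain why you can see the stutter, but neither could manufacture a donor's complete set of alleles.

So the first reading holds. Apply your usual locus-specific stutter filters, which should remove peaks of about this proportion, and report those lifts as full profiles matching their donors.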